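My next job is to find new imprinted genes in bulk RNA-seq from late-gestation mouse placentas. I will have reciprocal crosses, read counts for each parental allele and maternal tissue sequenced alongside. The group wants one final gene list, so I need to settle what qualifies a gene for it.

I'm tempted to correct against the maternal tissue, filter hard and accept the rest. But in this material, strong maternal bias outlasts those steps in some genes expressed by maternal neighbours of invasive trophoblast. I would probably be reading the mother's own transcripts. I can't dismiss every candidate either, since most are also upregulated in the fetal invasive cells. So I need a second list. Novel maternal autosomal calls will go there as unresolved, and I'll keep each out of our imprinting analyses until its bias is confirmed as fetal.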